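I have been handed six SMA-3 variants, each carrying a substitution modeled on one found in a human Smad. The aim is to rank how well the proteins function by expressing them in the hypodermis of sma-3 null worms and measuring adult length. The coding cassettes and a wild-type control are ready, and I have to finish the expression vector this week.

My assay needs the wild-type protein to produce measurable growth, so I will choose elt-3. With rol-6 or dpy-7, even functional Smad can yield no extra length despite hypodermal promoter activity, making every variant look dead.

Since other groups' outcomes vary, I will pilot wild-type SMA-3 under elt-3 and a collagen promoter, measuring against array-free siblings. If neither rescues, I will compare pharyngeal SMA-3 with and without each construct before abandoning the hypodermis. A construct that is ineffective by itself may add plenty of growth in combination.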